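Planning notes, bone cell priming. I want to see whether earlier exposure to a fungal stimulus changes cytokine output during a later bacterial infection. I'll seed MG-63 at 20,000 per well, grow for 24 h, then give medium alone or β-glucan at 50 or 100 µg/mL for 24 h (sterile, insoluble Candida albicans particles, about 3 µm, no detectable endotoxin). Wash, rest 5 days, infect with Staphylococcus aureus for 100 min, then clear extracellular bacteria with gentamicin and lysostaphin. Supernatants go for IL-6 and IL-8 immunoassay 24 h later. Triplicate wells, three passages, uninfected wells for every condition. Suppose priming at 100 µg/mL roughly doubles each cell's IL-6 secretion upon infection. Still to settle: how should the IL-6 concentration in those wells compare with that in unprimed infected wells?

The primed infected wells should contain roughly twice the IL-6 concentration, given equal medium volumes.

Concentration also depends on cell number, so could the glucan leave fewer cells? Cancelling the effect would require about half as many at infection. That is unlikely, since clean β-glucan particles are generally well tolerated at these doses and the exposure lasts only a day. MG-63 cells also double roughly every one to two days, so after a week both sets of wells should be at or near confluence, narrowing any modest early difference. Both then receive the same infection, antibacterial treatment and 24 h collection, so I expect the twofold increase to carry through to the supernatant.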